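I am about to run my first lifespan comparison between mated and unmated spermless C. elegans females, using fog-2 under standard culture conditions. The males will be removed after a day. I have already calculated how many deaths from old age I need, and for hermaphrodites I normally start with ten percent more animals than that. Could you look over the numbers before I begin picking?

Multiply your required deaths by about 2.5 instead, because only 40–45% of either group may die of age. Never-mated females seldom desiccate on the plate wall, but vulval rupture can claim a majority. Mating makes rupture rare, yet even 24 hours provides sperm that last until egg laying falters, so expect internal hatching in about half. Your usual margin covers neither loss. Findings vary among labs, so verify the multiplier with a preliminary cohort, noting why each animal is lost. Follow it to the end, or you could miss late ruptures.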